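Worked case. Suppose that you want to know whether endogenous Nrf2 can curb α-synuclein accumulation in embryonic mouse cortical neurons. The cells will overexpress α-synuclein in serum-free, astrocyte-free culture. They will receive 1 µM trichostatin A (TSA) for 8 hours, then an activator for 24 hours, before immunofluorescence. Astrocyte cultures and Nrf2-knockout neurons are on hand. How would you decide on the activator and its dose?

The familiar obstacle, that these neurons epigenetically silence Nrf2, is already met by the TSA pretreatment.

Less obviously, the experiment places a reactive substance in fragile cells and then measures something that injury makes worse. In any such design, selecting a reagent for activity alone is risky, because an effective dose may create as much of the problem as it removes.

Here the fragility is weak antioxidant defence, and the injury is oxidative stress, which promotes α-synuclein aggregation. The error would run towards underestimating Nrf2. Indeed, the conventional activator tBHQ, at 10 µM after TSA, can induce Nrf2 targets and yet leave α-synuclein about where it was. Cancellation by stress is a plausible account, although it has not been proved.

The solution is to compare neuronal stress at matched activation. Treat each cell type separately for 8 hours with tBHQ at 1, 10 and 50 µM, and with CDDO-TFEA at 5, 50 and 250 nM. Gauge activation by Srxn1 qPCR in astrocytes, because neurons without TSA will not respond. In neurons, measure Jun, and then survival at 24–48 hours.

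Expect 250 nM CDDO-TFEA to equal the highest tBHQ dose in activation, with neither Jun induction nor death. Once you have verified this, use it after TSA. It should lower α-synuclein in wild-type neurons, and fail in knockouts or when given alone.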